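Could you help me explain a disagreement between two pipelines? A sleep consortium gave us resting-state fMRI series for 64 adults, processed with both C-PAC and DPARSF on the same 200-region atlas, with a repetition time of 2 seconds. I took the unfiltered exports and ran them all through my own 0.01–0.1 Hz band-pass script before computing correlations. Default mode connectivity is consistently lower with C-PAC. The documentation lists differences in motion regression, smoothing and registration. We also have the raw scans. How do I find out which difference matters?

Most people would begin by listing the documented differences and testing the likeliest, and that is the right plan here.

It goes wrong when you rely on someone else's label for a step that never ran. For example, ABIDE's "filtered" NIAK series equal its unfiltered ones, while its other three pipelines really are band-passed. With such downloads, you would first compare variants, inspect spectra and match the filtering. You applied one filter to both sets yourself, so that matching is already done.

1. Convert each correlation with z = arctanh(r). For each adult, average the edges within each network and subtract the C-PAC value from the DPARSF value. Report the mean paired gap with a confidence interval.

2. For each pipeline, subtract mean between-network correlation from mean within-network correlation. This shows whether networks are less distinct or correlations are simply lower everywhere. If the contrast is near zero, check region ordering and alignment before continuing.

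3. Rank the documented differences. I would try motion regression first, particularly if the people who moved most have the largest gaps. The ranking only sets the order of testing.

4. Rerun one pipeline from the raw scans, changing a single setting to match the other. Keep the subjects, atlas and band-pass script fixed. Do this separately for motion regression, smoothing and registration, and for scrubbing and slice timing if they differ too.

5. Recompute the paired gap after each rerun. Its change estimates that setting's contribution. Because steps can interact, finish with a run that matches all the influential settings together.

Report the original gap, the change from each setting and whatever remains. Describe any setting you did not vary as an untested explanation.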